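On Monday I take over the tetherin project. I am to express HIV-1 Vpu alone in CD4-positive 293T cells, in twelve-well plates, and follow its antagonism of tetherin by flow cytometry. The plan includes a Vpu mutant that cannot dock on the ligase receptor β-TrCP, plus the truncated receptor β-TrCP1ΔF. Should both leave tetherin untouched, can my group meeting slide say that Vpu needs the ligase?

The customary move is to say yes, but that counts the same motif test twice. In this cell type both tools block tetherin antagonism, while β-TrCP siRNA spares it. I can't read independence into that either, because double knockout in 293FT cells reduces activity to approximately the mutant's.

With labs at odds, I'll test our stock by deleting both β-TrCP genes, then resupplying β-TrCP2, measuring wild type against mutant each time. A reversible fall to mutant level earns the ligase claim. Until then, my slide will say that Vpu needs its docking motif.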